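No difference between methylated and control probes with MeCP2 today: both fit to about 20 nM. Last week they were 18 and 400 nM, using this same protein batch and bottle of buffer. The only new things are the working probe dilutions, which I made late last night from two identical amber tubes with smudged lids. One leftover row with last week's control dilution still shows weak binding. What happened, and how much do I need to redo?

Most likely both working dilutions came from the methylated tube. Both match last week's methylated affinity, and the old control still binds weakly, so the protein and buffer look fine.

You only need to remake the dilutions and repeat today's comparison. First identify the stocks by testing a fresh dilution from each at about 60 nM MeCP2, alongside the old control and probe-only wells. The methylated probe should be mostly bound and the control mostly free. If both bind tightly, the tubes are duplicates or the control stock is contaminated, so use a fresh aliquot or reorder.

Then relabel the tubes on their sides, discard last night's dilutions and rerun both curves. Last week's results stand.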